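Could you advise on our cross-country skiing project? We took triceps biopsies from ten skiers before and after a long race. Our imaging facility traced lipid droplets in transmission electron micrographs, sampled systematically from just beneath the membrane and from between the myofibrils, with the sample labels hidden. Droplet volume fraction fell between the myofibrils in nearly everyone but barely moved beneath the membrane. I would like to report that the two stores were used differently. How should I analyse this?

Most people would first compare the change in one compartment with the change in the other, and that is the right approach here.

A regional pattern needs a second method when it rests on Oil Red O. That dye shifts signal towards the fibre edge, possibly by staining membrane lipids and hiding droplets in its background, so it can miss central losses. Your droplets were traced in electron micrographs, which means that this staining bias cannot have produced your result. You can proceed with the data you have.

First, average the volume fractions by compartment for each biopsy, keeping fibre types separate if you have identified them. Next, fit a mixed model with compartment, time and their interaction, allowing for repeated measurements within each skier. Because the stores may start at different levels, present relative as well as absolute changes, with confidence intervals.

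Base your claim on the interaction, since significance in only one compartment does not establish a difference. If it supports the pattern, report greater net depletion of intermyofibrillar lipid during the race.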